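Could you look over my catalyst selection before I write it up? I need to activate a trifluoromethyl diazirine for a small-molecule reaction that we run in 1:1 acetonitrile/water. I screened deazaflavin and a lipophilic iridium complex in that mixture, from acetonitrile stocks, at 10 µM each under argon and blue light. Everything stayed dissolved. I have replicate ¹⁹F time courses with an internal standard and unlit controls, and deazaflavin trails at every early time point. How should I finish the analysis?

A hasty verdict that deazaflavin had been treated unfairly would throw away a sound screen. That objection belongs to DMSO-rich mixtures, in which the illuminated catalyst makes dimethyl sulfone and degrades faster, so that it looks weaker than it would in buffer. Your stocks and reactions contain no DMSO. You also screened in the very medium you will use, so a repeat in PBS would not help you choose.

I would finish as follows.

1. For every spectrum, divide the diazirine integral by that of the standard. Call this R, and call the corresponding ratio in the unlit control R₀.
2. Calculate percentage conversion as 100 × (1 − R/R₀), and plot each replicate against irradiation time.
3. Rank the catalysts at times before either reaction finishes, checking that the gap exceeds the scatter between replicates.
4. If it does, take iridium forward and confirm that it gives the product you want.

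Report it as the faster catalyst in 1:1 acetonitrile/water, and state the lamp and loading alongside the result.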